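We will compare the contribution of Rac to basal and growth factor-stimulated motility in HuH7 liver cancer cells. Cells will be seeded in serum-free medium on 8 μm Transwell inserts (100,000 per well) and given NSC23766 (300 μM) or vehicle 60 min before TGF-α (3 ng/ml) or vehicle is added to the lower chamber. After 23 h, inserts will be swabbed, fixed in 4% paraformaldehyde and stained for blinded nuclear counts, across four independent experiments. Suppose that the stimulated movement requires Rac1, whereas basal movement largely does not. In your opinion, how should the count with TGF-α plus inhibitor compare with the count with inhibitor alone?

The obvious expectation is that the two counts will be similar. If the extra movement driven by TGF-α requires Rac1, inhibiting Rac1 should remove that increment, while the largely Rac1-independent basal movement continues in both groups.

This would fail if NSC23766 left Rac activation largely intact in HuH7 cells. TGF-α would then still raise the count, and a Rac-dependent response could be misread as independent. The compound is not especially potent, and it works by hindering activation of Rac1 by exchange factors such as Tiam1 and Trio, so the dose deserves a moment's thought. However, its half-maximal inhibitory concentration is roughly 50 μM, and it is usually applied to cells at about 50 to 100 μM. The proposed 300 μM is about six times that half-maximal value. The 60 min pretreatment allows time for entry, there is no serum to bind the drug, and the TGF-α stimulus is modest. These conditions make underdosing unlikely. Slightly incomplete inhibition would leave a small residual response without concealing the dependence on Rac.

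The straightforward expectation therefore holds. TGF-α plus inhibitor should give about the same count as inhibitor alone, or only slightly more, whereas TGF-α without inhibitor should give a clear increase over vehicle. Both inhibitor groups should lie near the basal count, showing that the growth factor has lost most or all of its ability to drive additional cells across the membrane.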